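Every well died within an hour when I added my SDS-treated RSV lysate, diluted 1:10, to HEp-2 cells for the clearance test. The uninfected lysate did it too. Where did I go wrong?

Almost certainly the SDS killed the cells. Death within an hour, with uninfected lysate too, is detergent lysis. If your lysate contained 1% SDS, a 1:10 dilution leaves 0.1%, and cells generally need it down around 0.001 to 0.005%.

I'd remove it with a detergent removal spin column, staying within the resin's stated capacity. Try uninfected lysate first, putting serial dilutions on HEp-2 cells and checking at one hour and over the next few days. Ultrafiltration and dialysis are less dependable because SDS micelles are retained.

If toxicity persists, dilute to 1:1,000 or whatever your pilot supports, and use large flasks so you still test enough of the original sample. Diluting into the same small wells sacrifices sensitivity.

For the repeat, include untreated virus, processed mock lysate, and processed mock lysate spiked with a little RSV to show that the cells can still support infection. Also run untreated virus through a column, since losing virus on the resin could give a false pass. Thaw that control just before use, as RSV loses titre easily. A typical test runs three passages of five to seven days, with immunostaining as the readout.

This run tells you nothing about inactivation, so keep handling the lysate as infectious until the repeat passes.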